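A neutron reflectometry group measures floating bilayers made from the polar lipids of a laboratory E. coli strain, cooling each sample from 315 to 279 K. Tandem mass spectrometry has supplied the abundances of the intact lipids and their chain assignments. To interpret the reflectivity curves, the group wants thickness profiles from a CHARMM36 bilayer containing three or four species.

Match the extract's headgroup and chain-class fractions, and represent its unsaturated chains with oleoyl (18:1 Δ9). The reasoning starts from the signal.

Reflectivity depends on thickness, and hydrocarbon thickness is 2V/A, where V is chain volume per lipid and A is area per lipid. Anything that tightens packing therefore thickens the model.

Packing depends first on saturation. A species with mole fraction xᵢ contributes Nᵢ chains, four for cardiolipin, of which nᵢ belong to a given class. That class's share is thus Σxᵢnᵢ/ΣxᵢNᵢ. Choosing abundant species that all have sn-1 palmitoyl fixes saturation at one half. Reaching a lower measured value requires a species richer in kinked chains, such as PG with two cy17:0 cis-9,10 chains. Match the saturated, unsaturated and cyclopropanated shares, counting minor chains too.

Packing also depends on variety in length and kink position. Keeping only native 18:1 Δ11 loses that disorder, especially in the cold, and oleoyl's more central kink can replace it.

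Findings vary among laboratories, so compare area, thickness and trans fraction with full-composition runs across the cooling range.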